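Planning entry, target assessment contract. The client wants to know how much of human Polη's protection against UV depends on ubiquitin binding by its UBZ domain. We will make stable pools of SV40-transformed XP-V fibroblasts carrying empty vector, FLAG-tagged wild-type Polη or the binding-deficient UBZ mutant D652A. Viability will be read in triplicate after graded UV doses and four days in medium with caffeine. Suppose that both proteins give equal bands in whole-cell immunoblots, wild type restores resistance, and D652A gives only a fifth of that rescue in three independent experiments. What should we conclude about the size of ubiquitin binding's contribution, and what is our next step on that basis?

It is tempting to subtract one fifth from the whole and assign the remaining 80% to ubiquitin binding. That arithmetic needs two things to be true: the measurement must be sound, and D652A must remove ubiquitin binding while leaving everything else about the protein alone.

The measurement looks sound. Pools average out integration sites, three independent experiments make chance unlikely, and wild-type rescue shows that the tagged protein works. Equal bands argue against simple loss of protein. Caffeine makes survival more dependent on Polη, so the number belongs to these assay conditions, but all three pools receive it and the comparison is fair.

The second requirement is harder. A whole-cell blot tells us how much protein is present, without showing whether it can make its other contacts. D652A removes a charge from a small domain in the same tail that carries the nuclear localisation signal and a PCNA-binding motif. The altered domain could disturb other interactions, or obstruct the tail so that having it is worse than having no UBZ at all. Repeating the experiment would faithfully repeat that effect. Even poor recruitment to replication foci would not settle matters, since either explanation predicts it.

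What separates the explanations is losing ubiquitin binding by an independent change. If another equally binding-deficient protein protects well, binding cannot account for most of the protection. If independent changes all give the same low rescue, the attribution becomes convincing.

Conclude that D652A loses about 80% of rescue in this assay, while the size of ubiquitin binding's contribution remains undetermined. There is a real risk that this one allele overstates it considerably. Next, repeat the comparison with a different UBZ surface substitution and a clean UBZ deletion preserving the localisation and PCNA-binding motifs, confirming that both lose ubiquitin binding, before giving the client a figure.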